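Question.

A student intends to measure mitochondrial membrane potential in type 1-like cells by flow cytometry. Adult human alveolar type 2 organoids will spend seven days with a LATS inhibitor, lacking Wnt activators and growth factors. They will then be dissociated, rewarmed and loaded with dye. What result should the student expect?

Answer. The strongest induction is being used on material that must function afterwards. Past a certain point, extra stimulus often costs more than it gains. A 37°C shock triggers engineered DNA replication in fly salivary glands less promptly than 35°C, probably because the hotter cells recover unevenly.

Here the combined treatment gives strong markers but, for unknown reasons, can leave unhealthy organoids that break up badly. Expect a risk of few live cells and low potentials, with injury mistaken for type 1 physiology.

AGER induction needs no withdrawal, so the student should add the inhibitor to complete expansion medium. Digestion may still take thirty minutes, with inspection every four. The mixed, largely transitional culture requires AGER gating, and the dye readout should be validated by a clear response to an uncoupler.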